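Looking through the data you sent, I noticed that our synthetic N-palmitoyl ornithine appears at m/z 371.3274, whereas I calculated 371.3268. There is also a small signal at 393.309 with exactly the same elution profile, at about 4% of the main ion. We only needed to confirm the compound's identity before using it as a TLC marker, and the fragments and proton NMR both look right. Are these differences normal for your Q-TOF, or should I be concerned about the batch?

Both are normal, and neither is a reason to worry about the batch.

1. The mass difference is 0.0006, or about 1.6 ppm. That is comfortably within the 5 ppm usually accepted for a Q-TOF, and your calculated value is correct for the protonated molecule.
2. The signal at 393.309 is the sodium adduct, calculated at 393.3088. It forms in the electrospray source from traces of sodium in glassware and solvents, which is why it follows the main ion's elution profile exactly. The 4% reflects ionisation conditions and doesn't represent an impurity.

With the fragments and proton NMR also agreeing, the identity is confirmed well enough for a TLC marker, so go ahead and use it. A few micrograms per spot is a sensible start, and ninhydrin will pick up the free amino group.

If you are comparing it with bacterial extracts, bear in mind that the usual ornithine lipid carries a second fatty acyl chain, so it will run differently from your marker, which corresponds more closely to the lyso form.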